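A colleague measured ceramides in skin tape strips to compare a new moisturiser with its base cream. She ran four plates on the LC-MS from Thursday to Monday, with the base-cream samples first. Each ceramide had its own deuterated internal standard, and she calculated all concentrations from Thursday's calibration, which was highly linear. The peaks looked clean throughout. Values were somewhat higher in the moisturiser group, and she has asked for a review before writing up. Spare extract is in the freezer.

Most reviewers would check the peaks and linearity, then move on to a significance test. Neither check shows that Thursday's slope still applied on Monday. A ceramide's ratio to its own labelled standard can drift during a run this long. A slope increase of a fifth would inflate late results by about a fifth, and here the late samples are all from the moisturiser group.

With no later curves or quality controls, she cannot separate treatment from drift. I recommend reinjecting the spare extracts.

First, she should randomise both groups across the run and include a full calibration series on every plate, evenly spaced, ideally with a closing series. About six injections of a pooled extract should be scattered through each plate.

Second, she should fit each series on its own as R = a + bC, where R is the area ratio and C the concentration, using 1/C weighting. For exploratory purposes, a curve passes if r² exceeds 0.99 and six or more standards fall within 25% of nominal.

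Third, and most importantly, every sample and pool injection should be read from the passing curve closest in time on the same instrument. Calibrators in analyte-free matrix call for C = (R − a)/b. If she adds standards to skin extract, native ceramide contributes to the intercept, so she should use C = R/b after confirming negligible blanks. One combined curve would leave any drift in the results.

Finally, she should graph slopes and pool concentrations over time and compare the pool's coefficient of variation under first-curve and nearest-curve calibration. The corrected pool should have no trend, no steps between curves and a coefficient of variation within 25%. She can then test the treatment difference.

The moisturiser may well work. Neither the cause nor the usual direction of this drift is established, so only her own measurements can show whether it matters here.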